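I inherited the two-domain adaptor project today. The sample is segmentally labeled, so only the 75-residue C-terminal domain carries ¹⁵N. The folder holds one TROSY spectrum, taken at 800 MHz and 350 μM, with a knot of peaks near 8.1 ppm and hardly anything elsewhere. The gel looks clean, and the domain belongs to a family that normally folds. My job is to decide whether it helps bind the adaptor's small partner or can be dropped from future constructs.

I am tempted to call it a floppy tail, but would I see a folded core if this sample were aggregated? Probably not. Even TROSY loses rigid residues in sufficiently large particles, while flexible ones survive. SDS would have dispersed the evidence on the gel.

I will count peaks against the labeled segment's nonproline residues. Then comes the deciding experiment: I dilute to around 20 μM, acquire far longer, and work up to around 10 mM CHAPS without changing pH or temperature. If well-spread peaks turn up at low contours, I probably have a fold, and I will use the mildest condition giving nearly the full count. A full, sharp, persistent knot would favor disorder. The precedent for this recipe is slim, so I want light scattering too.

I cannot drop the domain just because it fails to bind in detergent. I need labeled partner, a slight excess of unlabeled domain and no CHAPS, plus a nonbinding control. Fading peaks matter as much as moving ones. Finally, I will compare full-length and truncated adaptor affinities, since aggregates can simply be sticky.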